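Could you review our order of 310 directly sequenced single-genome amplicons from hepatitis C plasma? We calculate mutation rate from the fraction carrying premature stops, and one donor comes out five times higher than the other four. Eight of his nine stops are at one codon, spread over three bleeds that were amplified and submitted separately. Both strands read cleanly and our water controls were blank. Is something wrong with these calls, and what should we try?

The calls are probably right, but those eight stops likely represent one inherited mutation. Clean reads across three independent bleeds argue against random error, and defective HCV genomes can persist, probably through complementation by intact virus.

Your method assumes that each stop arose independently and left no descendants. At this depth, independent repeats are negligible outside hotspots. Counting this one once takes him from nine events to two, roughly matching the others. Apply that rule across each donor's bleeds, keep every sequence in the denominator, and report both versions.

Before recounting, see whether the eight share the same substitution and cluster on a tree. Linked variants support one lineage, whereas unrelated backgrounds suggest a hotspot or systematic artefact. Excess G-to-A changes at tryptophan codons suggest host editing, which needs separate analysis. Confirm the reading frame too. If they're identical throughout, exclude amplicon carryover by re-extracting one bleed and amplifying with primers outside the original product.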